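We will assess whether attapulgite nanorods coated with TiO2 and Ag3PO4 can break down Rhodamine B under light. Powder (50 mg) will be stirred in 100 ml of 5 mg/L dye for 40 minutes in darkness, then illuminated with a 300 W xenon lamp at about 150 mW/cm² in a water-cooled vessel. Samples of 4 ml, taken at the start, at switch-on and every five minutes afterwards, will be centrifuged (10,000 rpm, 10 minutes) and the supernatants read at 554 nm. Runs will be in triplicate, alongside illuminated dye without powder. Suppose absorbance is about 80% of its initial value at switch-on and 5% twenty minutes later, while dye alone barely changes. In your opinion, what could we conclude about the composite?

Let's follow the dye. We start with 0.5 mg, roughly one micromole, and it can stay dissolved, stick to the powder or become something else. Anything stuck leaves with the pellet, so could the clay be mimicking degradation? In forty dark minutes it takes up 20%. To explain the rest, it would have to take nearly four times as much in half the time, starting just at switch-on. Adsorption normally slows as sites fill, and the vessel is cooled, so a little continued uptake is plausible but that surge is not. The dye-only run also excludes appreciable direct bleaching.

Next we withdraw samples and spin them. Each removes powder and liquid together, leaving their concentrations essentially unchanged. Any fines left in the supernatant would raise the absorbance, slightly hiding the loss.

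Then we read at 554 nm, where we mainly see intact Rhodamine B. The dye could lose its ethyl groups, shifting its peak towards 500 nm, or have its chromophore cleaved into colourless fragments. Either could account for much of the fall, but both are real chemical breakdown. This limits what we say about the products without undoing the result. A full spectrum would distinguish the routes, while mineralization would need an organic carbon measurement.

So we can conclude that the composite promotes rapid, light-driven degradation of Rhodamine B, consistent with photocatalysis. About 94% of the absorbance present at switch-on disappears in twenty minutes, giving a rough rate constant of 0.14 per minute if the decay is first order. We should report the initial 20% separately as dark adsorption, and leave complete mineralization and reusability as further questions.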